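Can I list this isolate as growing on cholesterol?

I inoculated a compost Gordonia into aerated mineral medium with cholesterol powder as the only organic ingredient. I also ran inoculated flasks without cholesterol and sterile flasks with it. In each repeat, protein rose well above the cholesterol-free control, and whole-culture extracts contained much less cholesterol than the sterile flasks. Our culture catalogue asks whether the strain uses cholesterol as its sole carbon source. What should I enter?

Best answer: Enter yes, and note that the cholesterol was supplied as powder.

Powder alone becomes a concern when a culture fails to grow or remove the steroid. Some strains need a carrier for a particular steroid, and the carriers are not interchangeable. Before accepting a negative, you would therefore test that pair with no carrier, with methyl-β-cyclodextrin and with tyloxapol.

Your isolate, however, repeatedly grew and consumed the powder. Delivery was evidently adequate, and one reproducibly positive condition is enough. Extra flasks with carriers could not overturn that finding.

Go ahead with the ordinary calculations. Net growth is protein with cholesterol minus protein without it. The fraction removed is 1 − (cholesterol in the culture ÷ cholesterol in the sterile flask). Because you extracted whole cultures, material merely stuck to the cells was counted as remaining. Growth and removal coincide, and you supplied no other substrate, so you have shown sole-carbon use.

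Record both values with the medium and incubation time, and keep the claim to cholesterol.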